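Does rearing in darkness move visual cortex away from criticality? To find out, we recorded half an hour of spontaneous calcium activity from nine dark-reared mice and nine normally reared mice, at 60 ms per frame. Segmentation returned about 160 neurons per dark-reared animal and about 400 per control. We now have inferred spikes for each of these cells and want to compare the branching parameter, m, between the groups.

Compare all mice at one sufficiently large neuron count. If each spike triggers m successors per frame, it leaves m^k descendants after k frames. Regressing summed activity A(t+k) on A(t) therefore gives slopes b·m^k, with randomly missed spikes altering only b. Imaging instead pools fixed cells into slow frames, which can lower the fitted m, severely below roughly 100 neurons. Keeping every cell may thus penalise the dark-reared mice.

Refit random subsets of increasing size, choose a common count where m plateaus, provisionally 125 or more, and average repeated draws there. Matching is an untested precaution, so check other counts too.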